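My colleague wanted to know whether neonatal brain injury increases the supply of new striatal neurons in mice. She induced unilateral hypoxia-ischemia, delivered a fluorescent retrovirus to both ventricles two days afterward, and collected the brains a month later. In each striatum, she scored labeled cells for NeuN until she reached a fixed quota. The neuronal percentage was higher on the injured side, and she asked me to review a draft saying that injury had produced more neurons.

I told her that the claim needs the total number of labeled cells, which scoring to a quota conceals. Her virus could mark only accessible cells dividing around injection. These are mainly progenitors, which are vulnerable to the insult, so the injured side may have begun with fewer founders even if its stem cells were multiplying.

She should count all labeled cells in a systematic series through each striatum and divide the injured total by the contralateral total to get R. The ratio of labeled neuron numbers is then R × (injured neuronal fraction / contralateral neuronal fraction). A fourfold rise in share, for instance, would mean more labeled neurons only if R exceeded 0.25.

The expectation of a deficit rests on limited rat evidence, so she should check it in her mice. A harvest 48 hours after injection, with hypoxia-only shams, would show whether labeling in the subventricular zone is already reduced.

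The revised draft should give both counts and percentages. It should also acknowledge that selective death can change the mixture without any cell changing its fate.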